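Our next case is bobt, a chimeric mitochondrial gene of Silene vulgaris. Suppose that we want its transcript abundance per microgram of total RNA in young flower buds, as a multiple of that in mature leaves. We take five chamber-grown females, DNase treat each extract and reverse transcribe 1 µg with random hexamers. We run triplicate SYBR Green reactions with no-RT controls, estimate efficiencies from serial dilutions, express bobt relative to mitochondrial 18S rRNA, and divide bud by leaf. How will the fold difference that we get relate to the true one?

We will probably underestimate the true bud-to-leaf ratio. Our result equals the true ratio divided by the bud-to-leaf ratio of mitochondrial 18S rRNA per microgram, so it is correct only if that reference is constant. Here it is unlikely to be, because developing buds are rich in mitochondria, whereas chloroplast rRNA takes up a large share of leaf RNA. If, for illustration, buds had three times as much reference, a true threefold rise in bobt would look like no change. Replicates and efficiency corrections cannot remove this bias. Since we reverse transcribe equal masses, we should compare efficiency-corrected bobt quantities directly, using an RNA spike to check reverse transcription.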